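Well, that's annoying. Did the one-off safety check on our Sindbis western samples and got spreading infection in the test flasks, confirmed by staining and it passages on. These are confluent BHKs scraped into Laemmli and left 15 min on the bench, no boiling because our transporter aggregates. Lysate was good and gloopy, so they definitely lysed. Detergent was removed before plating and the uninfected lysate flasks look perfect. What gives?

Most likely some virus survived the unheated SDS, which can leave infected cells infectious even when it works well on free virus. The gloop is genomic DNA, which shows that plenty of cells lysed, but it also resists mixing and may shelter clumps. Infected BHKs carry a lot of Sindbis, and without heat you have nothing to finish off those pockets. There may also be too little SDS for the load, because leftover PBS dilutes it and cell protein soaks it up.

For now, treat the lysates as infectious and tell your biosafety officer, especially if any have been run outside containment, since that equipment will need disinfecting.

I'd tackle mixing and load together, though that may not be enough without heat. Drain the monolayer thoroughly, use two to three times your usual buffer volume, and keep the final SDS at 2% or more. Homogenise until it pipettes freely, for example through a shredder column in a sealed rotor, loaded and opened in the cabinet. Avoid needles and probe sonication, and don't count on Benzonase, which this much SDS inactivates. Transfer to a fresh tube to leave untreated splashes behind, then start a 30 minute hold.

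A less likely cause is the genome itself, since Sindbis RNA is infectious if it gets into cells, although that is inefficient without transfection. To check, split some of your current lysate after detergent removal and treat half with RNase before plating. If infectivity disappears, while an RNase-treated virus control still grows, free RNA is responsible and your procedure needs to destroy that too. If it persists, suspect surviving particles.

Meanwhile, blot uninfected lysate containing your transporter after 10 to 20 minutes at 60 and 70°C. Some membrane proteins that aggregate on boiling tolerate this, which would give you a second inactivation step. If yours doesn't, try lysing in 0.5% NP-40 for 30 minutes at room temperature before adding Laemmli. Although milder, NP-40 can inactivate hantavirus-infected cells where unheated 1% SDS fails, but that may not carry over to Sindbis.

Validate the final method on infected cells in three independent runs at your heaviest load, with passaging and a low-dose virus spike into cleaned-up mock lysate to show you could detect survivors. If nothing gentle enough passes, run and transfer the gels inside containment.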